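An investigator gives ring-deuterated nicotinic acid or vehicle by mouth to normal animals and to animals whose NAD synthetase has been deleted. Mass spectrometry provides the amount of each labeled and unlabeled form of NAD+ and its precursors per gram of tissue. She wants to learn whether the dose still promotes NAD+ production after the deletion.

A ring label reports only where the ring goes.

**How could synthesis escape labeling?** BST1 exchanges the base of nicotinic acid riboside (NAR) for unlabeled nicotinamide. The resulting nicotinamide riboside (NR) reaches NAD+ without synthetase, so counting deuterium misses it.

**What should she compute?** She needs dosed-minus-vehicle differences in absolute total and unlabeled NAD+, with confidence intervals, within each genotype. The total decides whether the pool grew.

**What would indicate exchange?** Similar positive differences, plus more labeled NAR and unlabeled NR, would. BST1's role in animals remains unproven without deleting it too.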